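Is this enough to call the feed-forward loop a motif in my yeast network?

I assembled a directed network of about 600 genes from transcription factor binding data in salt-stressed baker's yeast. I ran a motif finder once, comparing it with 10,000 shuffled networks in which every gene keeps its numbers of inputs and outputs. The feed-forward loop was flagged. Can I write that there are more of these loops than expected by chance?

Not yet. Shufflers usually make each network by switching edges in the previous one, so even 10,000 can be too alike, which tends to exaggerate significance. Run at least four seeds and compare the histograms, means, standard deviations and verdicts. If they differ, add switches before and between samples. If that fails, report significance as unresolved.

Also check what was tested. Many programs use concentration, the loop count divided by all connected three-node subgraphs. Shuffling changes that denominator too, which can even reverse the verdict. To claim "more loops," test counts.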